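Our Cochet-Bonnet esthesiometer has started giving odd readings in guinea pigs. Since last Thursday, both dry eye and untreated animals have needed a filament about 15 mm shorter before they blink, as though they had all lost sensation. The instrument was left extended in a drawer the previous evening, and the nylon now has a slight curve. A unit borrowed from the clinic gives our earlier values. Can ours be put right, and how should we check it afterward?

Yes, it should just need a new filament. Curved nylon buckles under less force, so you have to shorten it to get a blink, which mimics lost sensation. The borrowed unit's normal readings confirm that the fault is in your instrument.

Order the manufacturer's replacement in the same diameter, usually 0.12 mm, and use the clinic's unit meanwhile. Don't straighten the old one with heat or trim it, because neither reliably restores its calibration.

After fitting, check that it is straight, slides freely and measures 60 mm at full extension. Then lower it vertically onto an analytical balance until it just bows, taking five readings each at 60, 50, 40, 30, 20 and 10 mm. Repeat with the borrowed unit in the same session, since humidity affects nylon. Agreement within roughly 10 to 15% is a reasonable working target. Finish by comparing both on four to six untreated animals, alternating the order, and expect thresholds within one 5 mm step. If they still disagree, recheck the filament's diameter and seating, then send it for service.

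Exclude readings taken with the bent filament and repeat them where possible. Adding 15 mm won't correct them, because force isn't linear with length. Store it retracted in its case, and repeat the balance check monthly to catch drift.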